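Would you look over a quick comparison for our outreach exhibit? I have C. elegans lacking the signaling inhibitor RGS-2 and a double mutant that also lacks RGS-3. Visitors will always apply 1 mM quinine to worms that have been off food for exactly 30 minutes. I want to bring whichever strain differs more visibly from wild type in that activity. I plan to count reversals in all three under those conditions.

Your plan is sufficient. A single wait misleads when you use these mutants to infer what the genes do, because their quinine responses shift from weak to hypersensitive with time off food, and the double shifts later. Your exhibit fixes both dose and wait, so the difference under those conditions is exactly what you need.

Test at least 40 fresh young adults per condition across three days, including buffer controls. Count reversals within four seconds of contact with 1 mM quinine at 30 minutes, and bring the mutant with the larger gap from wild type.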